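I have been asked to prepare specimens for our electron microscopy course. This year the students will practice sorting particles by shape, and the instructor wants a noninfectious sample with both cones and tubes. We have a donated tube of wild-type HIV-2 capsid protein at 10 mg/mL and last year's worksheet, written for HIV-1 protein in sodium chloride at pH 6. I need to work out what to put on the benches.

Whether HIV-2 capsid protein assembles depends on the anion. Sodium chloride leaves it soluble even at 3 M with inositol hexakisphosphate (IP6), while 1 M glutamate brings particles within minutes. Last year's worksheet would probably give the class bare grids. I will order potassium glutamate, although the sodium salt would do. I cannot count on acetate.

The pH must change too. Acid gives cones with HIV-1 but mostly little spheres with this protein, so all my stocks will be at pH 7.0.

Each pair gets a tube holding 40 µL of 2.5 M glutamate, 5 µL of 1 M potassium HEPES, 2 µL of 50 mM IP6 and 1 µL of water. They start the reaction with 52 µL of protein, making 200 µM, and watch absorbance at 350 nm against buffer alone. I will schedule an hour at 37 °C and start spares several hours earlier in case things are slow.

Before spinning, they leave 3.5 µL on a grid for 90 seconds and use 2% uranyl acetate for both washing and staining. The remainder gets ten minutes at 16,000 × g at room temperature and a wash in complete assembly buffer. They then compare total, supernatant and pellet lanes. I must explain that clumped protein also looks cloudy and pellets, so only the images establish order.

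Everyone should score 50 or more particles across several squares, without reading much into small differences, since particles settle unevenly. For variety, I can offer pH 8 for tubes, no IP6 for sheets and open tubes, and nearly 500 µM protein, from a concentrated stock, for extra cones.

Not every lab sees the same behavior, and nobody knows its mechanism. Another isolate, an interface mutant or another lentivirus might differ, so I will rehearse with our protein in both salts before printing anything.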